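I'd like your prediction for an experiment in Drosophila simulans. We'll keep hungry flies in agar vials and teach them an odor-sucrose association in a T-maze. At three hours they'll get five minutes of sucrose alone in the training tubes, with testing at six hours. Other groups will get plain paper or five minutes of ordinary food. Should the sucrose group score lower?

Most people would worry about satiety, but your food group checks for that.

I'm more concerned that the place of re-exposure has been inherited from training. What an animal takes from meeting a reward again can depend on its surroundings, so a changeable memory may look fixed.

In D. melanogaster, sucrose in maze tubes causes no detectable loss, whereas sucrose in housing vials reduces learned approach. Nobody knows why. Vials work even after vial training, so a change of scene isn't the explanation. I can only suspect that simulans follows suit, but my guess is that your scores will be similar, tempting you to report a species difference.

Add a group exposed in vials matching your starvation housing, with 1% agar and paper coated in dried sucrose, plus its own plain-paper control. Keep the five minutes, and add no odor, since a novel one protects the memory in melanogaster. Return them to sugar-free agar until testing. If the species behave alike, the drop should appear only after vial exposure.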